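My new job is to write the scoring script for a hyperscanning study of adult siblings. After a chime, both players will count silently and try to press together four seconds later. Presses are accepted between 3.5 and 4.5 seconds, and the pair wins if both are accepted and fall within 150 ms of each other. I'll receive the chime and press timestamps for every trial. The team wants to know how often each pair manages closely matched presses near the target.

When a game's margin grows with response time, its wins reflect how long people wait as well as how closely they press. Under (RT1 + RT2)/8, waiting buys extra tolerance, and with immediate presses allowed, racing from the cue often wins as well. Labs differ in what they find there, so with that rule I would check pilot response times and raw gaps before considering a speed penalty.

Does either route exist here? Someone who reacts straight after the chime will press about three seconds before the window opens, so two racers lose however similar their times are. Delaying buys no tolerance either. A pair pressing at around 3.6 s has 150 ms, and so does a pair pressing at around 4.4 s. Every win meets the same standard of closeness, which means the ordinary win rate measures what the team asked for.

That leaves a straightforward script.

1. I'll subtract the chime timestamp from each press timestamp to get the two response times.
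2. I'll check that both lie between 3.5 and 4.5 s. A trial with an early, late or missing press won't be a win, and I'll record the reason.
3. I'll take the absolute difference between the raw times.
4. I'll mark a win when both presses are accepted and that difference is within 150 ms.
5. I'll divide each pair's wins by its trials and report response times and gaps alongside, so the team can see whether losses came from missing the window or missing each other.

The score won't explain why two siblings press together. They might adjust to each other, or each might count four seconds accurately. The question is how often they manage it, though, and the count is right in either case.

There is nothing for a speed penalty or a warning about haste to fix. I'll implement the fixed margin as specified and report the win rates.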